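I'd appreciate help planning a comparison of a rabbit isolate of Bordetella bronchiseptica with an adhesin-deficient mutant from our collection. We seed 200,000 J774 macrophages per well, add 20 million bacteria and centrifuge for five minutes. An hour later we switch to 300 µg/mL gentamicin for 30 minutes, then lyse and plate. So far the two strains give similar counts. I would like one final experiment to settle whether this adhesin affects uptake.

The detail that matters most is 300 µg/mL for only 30 minutes, which may leave this organism alive outside your cells. From 20 million bacteria, you might recover just 2,000 internalized ones. Suppose the mutant's true count were half that, and each well also retained 10,000 surface survivors. You would see 12,000 against 11,000 and miss a twofold effect.

First, find a dose that leaves no detectable survivors. Put 20 million bacteria of each strain into assay medium without macrophages, with gentamicin at 0.25, 0.5, 1 or 2 mg/mL. After 30 minutes at 37 °C, wash them and plate every drop. Use the lowest concentration that reproducibly clears both strains. I would anticipate about 1 mg/mL, but that estimate lacks a supporting kill curve, so trust your own plates.

Second, keep your ratio and one-hour infection, but stop centrifuging. Driving cytotoxic bacteria onto macrophages can injure them within 20 minutes. Gentamicin then leaks in, making the more damaging strain seem poorly ingested.

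Third, treat for half an hour at your verified dose. Each final mL needs 20 µL of 50 mg/mL stock to reach 1 mg/mL.

Fourth, test the supernatant for lactate dehydrogenase before lysing. If infected wells read higher than uninfected ones, cut the bacterial load or contact time and repeat.

Fifth, rinse, lyse in 0.5% Triton X-100 and plate. Divide recovered counts by input and multiply by 100. Check that background, meaning input times the fraction surviving without cells, is well under your lowest recovery.

Finally, confirm the answer by staining external and internal bacteria differently, since some antibiotic might enter even healthy cells at this dose. Give companion wells 40–100 nM bafilomycin A1 together with the gentamicin. Higher counts there would point to lysosomal killing during treatment.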